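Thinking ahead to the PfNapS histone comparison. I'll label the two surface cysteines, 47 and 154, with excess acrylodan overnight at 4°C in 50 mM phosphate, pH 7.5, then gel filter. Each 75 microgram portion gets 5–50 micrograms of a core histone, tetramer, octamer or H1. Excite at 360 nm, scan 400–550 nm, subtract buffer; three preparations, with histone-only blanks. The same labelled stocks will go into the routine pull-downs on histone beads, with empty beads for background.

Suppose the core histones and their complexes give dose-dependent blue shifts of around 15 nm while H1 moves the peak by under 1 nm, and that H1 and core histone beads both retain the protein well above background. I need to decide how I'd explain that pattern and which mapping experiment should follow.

Acrylodan reports the polarity and mobility of its immediate surroundings. A 15 nm blue shift means that at least one dye becomes more shielded, through direct contact or a conformational change. A partner binding elsewhere can leave the spectrum untouched.

The dye might instead block H1 binding, which would also give a flat response. But your pull-downs use the same labelled stocks, and H1 retains them well above background. For blocking to explain this, the retained protein would have to be mainly an unlabelled remnant. That is unlikely after overnight labelling of exposed cysteines with excess dye, and fluorescence in the eluate would confirm it.

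Could H1 occupancy simply be too low in the cuvette? Your top dose is roughly equimolar with PfNapS, a couple of nanomoles each. Occupancy would have to stay below roughly a tenth to hide a comparable shift, which fits poorly with clear retention on beads.

I'd conclude that both classes bind, but differently: core histones alter the environment near 47 or 154, while H1 probably uses another surface. Next, label single-cysteine variants to find which position responds, then mutate neighbouring surface residues and compare core histone and H1 pull-downs. Selective loss of core histone binding would support separate sites.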